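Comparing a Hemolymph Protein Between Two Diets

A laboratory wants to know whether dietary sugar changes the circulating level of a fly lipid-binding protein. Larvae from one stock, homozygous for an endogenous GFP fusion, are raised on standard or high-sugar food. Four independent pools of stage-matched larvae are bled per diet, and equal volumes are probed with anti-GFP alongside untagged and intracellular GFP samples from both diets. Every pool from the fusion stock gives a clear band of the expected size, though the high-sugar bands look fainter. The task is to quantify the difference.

Ordinary quantitative blotting answers this question. A panel of known circulating proteins is needed when different candidates are scored as present or absent and the blanks are counted against a list. Some fusions then go unseen through poor secretion, tag removal or low abundance, and their frequency must be estimated. Here a single fusion is visible in every experimental sample. Nothing has been missed, and the detection rate of other proteins has no bearing on the comparison.

1. Confirm the band's identity. It should be absent from the untagged samples and exceed any leakage indicated by the intracellular GFP line on either diet.

2. Establish the linear range. Run a twofold dilution series of the strongest sample, and choose a loading and exposure at which all experimental bands are unsaturated and proportional to the amount loaded.

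3. Place both diets on the same membrane, so that differences between blots cannot imitate a dietary effect. Keep hemolymph volumes equal, and inspect a total protein stain for uneven transfer.

4. Measure each band with a box of the same size, and subtract the local background. With equal volumes loaded, these values represent relative concentrations.

5. Take the base-two logarithm of each value. Subtract the standard-diet mean from the high-sugar mean to obtain d. The fold change is 2 raised to the power d.

6. Calculate a 95% Welch confidence interval for d, and convert its limits in the same way. Count each independent pool as one replicate, averaging any repeated lanes from that pool.

7. Report the fold change, its interval and all eight values, together with the blot.

If the interval lies wholly below one, conclude that the high-sugar diet lowers the circulating concentration of the full-length fusion. If it includes one, report that these samples do not establish a change.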